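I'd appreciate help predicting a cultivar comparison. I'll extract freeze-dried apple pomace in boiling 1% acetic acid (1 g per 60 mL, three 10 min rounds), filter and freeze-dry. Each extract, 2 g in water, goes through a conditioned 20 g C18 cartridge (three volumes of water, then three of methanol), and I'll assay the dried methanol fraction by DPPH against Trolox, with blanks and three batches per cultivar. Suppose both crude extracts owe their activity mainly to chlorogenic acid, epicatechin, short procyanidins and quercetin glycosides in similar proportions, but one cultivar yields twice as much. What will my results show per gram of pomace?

The comparison holds if the same fraction of activity survives processing for both cultivars. Boiling and drying will cause some epimerisation, oxidation and hydrolysis, but similar phenolic mixtures should suffer similar proportional losses. These compounds also react with DPPH at different rates and stoichiometries from Trolox, yet that cancels between similar mixtures read at a fixed time within the linear range.

The water wash could remove activity, particularly chlorogenic acid, which is less well retained when ionised. However, the fruit acids keep the redissolved extract acidic, and epicatechin, short procyanidins and quercetin glycosides bind well to conditioned C18 from water and elute in methanol. The wash should mainly remove sugars, acids and pectin. A modest loss of chlorogenic acid would lower both results with little effect on their ratio.

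Overloading would not cancel, because the richer extract could lose proportionally more. Erasing a twofold difference would require its recovery to be half that of the other. Although 2 g is 10% of the sorbent mass, most is unretained carbohydrate. The phenolics probably amount to tens of milligrams, against a rough capacity of several hundred milligrams or more, so such breakthrough is unlikely.

Finally, equal 2 g loads need not represent equal amounts of pomace. The total Trolox equivalents in each methanol fraction must therefore be multiplied by the total crude extract mass divided by 2 g, then divided by the starting dry pomace mass. This captures the difference whether it arises from more extract or from richer extract.

On that basis, the cultivar yielding twice as much of these phenolics should show about twice the Trolox equivalents per gram of pomace. Activity per milligram of purified fraction may be similar, and both absolute values will probably fall somewhat below those of the crude extracts.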